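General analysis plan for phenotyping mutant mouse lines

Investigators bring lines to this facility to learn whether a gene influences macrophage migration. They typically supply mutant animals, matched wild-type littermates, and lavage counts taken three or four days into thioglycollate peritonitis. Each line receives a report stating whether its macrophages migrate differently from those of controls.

No line will be classified as normal from late counts alone. Abundance approximates influx divided by per-cell loss, so proportional reductions in both could go unseen. The frequency of this masking is unknown, and every line will therefore receive two assays.

The first compares intraperitoneal lipopolysaccharide (LPS, 1.25 µg in 250 µL) with PBS, randomly assigned within genotype on day 4. Absolute live macrophage numbers are measured after four hours. A run is valid only when wild-type numbers clearly decline. Retention is the LPS-to-PBS ratio of geometric means. Mutant retention divided by wild-type retention is estimated from the genotype-by-treatment interaction on log counts.

The second, performed whatever the counts show, measures 18-hour transwell migration of macrophages never given LPS, with and without 10 ng/mL MCP-1. Genotypes are compared in each condition without baseline normalization.

Reports will state "altered" when the retention comparison's confidence interval excludes 1 and transwells corroborate it. "Normal under these conditions" requires both assays' intervals to satisfy previously registered equivalence bounds. All remaining results are inconclusive or assay-specific.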